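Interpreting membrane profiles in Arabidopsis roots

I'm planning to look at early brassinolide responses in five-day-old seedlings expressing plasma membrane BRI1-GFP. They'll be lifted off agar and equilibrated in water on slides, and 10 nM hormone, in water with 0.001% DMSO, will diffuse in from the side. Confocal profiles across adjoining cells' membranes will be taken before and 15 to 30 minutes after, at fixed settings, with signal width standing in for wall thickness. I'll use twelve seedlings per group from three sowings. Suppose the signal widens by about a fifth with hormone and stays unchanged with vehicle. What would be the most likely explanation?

Let's draw what the profile crosses: one membrane, the shared wall, then the neighbour's membrane. The wall is roughly 100 to 200 nm thick and confocal resolution is roughly 250 nm, so we see the two membranes as one blurred band. If that band widens, either they have moved apart or fluorescence has appeared beside them.

Could we be pulling the membranes off the wall by plasmolysis? We would need to overcome turgor, which takes a few hundred milliosmoles per litre. Our 0.001% DMSO supplies about 0.14 mM, and the hormone adds essentially nothing, so we fall short by a factor of a thousand or more. The seedlings are also already equilibrated in water, and the vehicle group gets the same solvent and handling without widening. We can dismiss that.

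Could receptor moving into vesicles just beneath the membrane broaden the band? To add a fifth, we would need a substantial new pool lying close along the membrane. BRI1 cycles through endosomes continuously, with little bulk redistribution on adding hormone, and endosomes generally appear as distinct, mobile spots. That makes this an unlikely main cause, and we can look for such spots or shoulders in the same images. Measuring full width at half maximum on unsaturated profiles also keeps a simple brightness change from counting as widening.

So the likeliest explanation is that brassinolide has made the wall swell, moving the two membranes apart. BRI1 signalling activates the plasma membrane proton pump, acidifying the wall and letting it loosen and take up water. That fits 15 to 30 minutes much better than deposition of substantial new material. We should report a 20% increase in signal width, consistent with wall swelling of very roughly several tens of nanometres. Because optical blur contributes much of the width, the wall's own percentage change would probably be larger.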